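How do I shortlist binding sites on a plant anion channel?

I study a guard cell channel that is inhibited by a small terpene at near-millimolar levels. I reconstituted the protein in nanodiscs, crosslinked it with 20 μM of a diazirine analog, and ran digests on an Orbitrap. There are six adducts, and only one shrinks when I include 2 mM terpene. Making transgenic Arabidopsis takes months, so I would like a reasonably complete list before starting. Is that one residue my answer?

It is your leading candidate, but the other five are unresolved. Even a hundredfold excess can leave a true site labeled, because the analog may bind much more tightly or occupy the cavity together with the terpene.

At equilibrium, simple competition leaves a labeling fraction of (1 + P/Kp)/(1 + P/Kp + L/KL), where P and L are free analog and terpene, and Kp and KL are their respective dissociation constants. Treat your concentrations as free and imagine constants of 2 and 500 μM. You get 11/15, so nearly three quarters of the signal survives at a shared site.

Begin by tabulating all confident adducts, noting coverage gaps as untested. Express each as modified peak area over the sum of modified and unmodified areas.

The most useful new experiment is a concentration series, such as 3, 10, 30 and 100 μM analog. Sites that appear early and level off are promising, while proportional growth suggests weak or incidental contact. Two peptides can finish at the same percentage with quite different curves, so judge the whole curve. Follow this with replicated competition at low analog concentration, dropping to your quantification limit for anything unprotected.

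Now sort the sites. The top tier labels early and is protected. The middle tier labels early and reproducibly without protection, and moves forward when structures, simulations or physiology support a pocket. The bottom tier never saturates or appears only at high doses. If a truncated channel is still inhibited normally, downgrade sites in the missing domain, even protected ones.

Dock terpene and analog into the inhibited conformation, allowing one or two helical turns between adduct and pocket. Before making plants, mutate the lining and measure baseline current and inhibition in oocytes. Any remaining inhibition is a reason to try the middle tier.

The case for overlooked sites comes from a single protein, and some of your five may well be analog-specific or nonspecific. Filtering strictly on protection would be reasonable if you could accept a partial map.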